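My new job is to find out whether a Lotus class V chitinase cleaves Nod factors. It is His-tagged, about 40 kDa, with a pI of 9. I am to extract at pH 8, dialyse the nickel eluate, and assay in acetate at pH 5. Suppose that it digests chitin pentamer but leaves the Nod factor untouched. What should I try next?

I would have tested only one set of conditions, handed down from other proteins. Anything whose working range lies away from such a default will look less capable than it is. I remember that certain pig gut bacteria seem poor at bursting red cells at one standard culture density, yet match strong strains when grown denser. Nobody knows why.

My buffers could be doing what that density does, and I could drop a real Nod factor hydrolase. Pentamer cleavage wouldn't exclude this, since at least one basic chitinase gives precisely that misleading pair of results. Assay pH or instability near the pI is probably to blame, but I can't say which, so I'll address both.

I'll make a new batch, extracting cold at pH 7.5. The eluate gets an equal volume of glycerol straight away, plus 500 mM sodium acetate, pH 4.0, to reach pH 7.0. I won't dialyse, as dilution will take care of the imidazole. That day I'll set up 0.25 µg/mL enzyme with 60 µM Nod factor in pH 7.0 phosphate, for 12 hours at 37 °C, beside an empty-vector control.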